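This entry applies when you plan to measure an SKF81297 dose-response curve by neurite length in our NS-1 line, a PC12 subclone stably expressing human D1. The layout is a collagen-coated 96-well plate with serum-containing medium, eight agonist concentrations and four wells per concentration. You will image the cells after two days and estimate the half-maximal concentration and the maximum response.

1. Decide how to carry the stock. One option is to grow, passage and plate in 10 µM haloperidol, which blocks the receptor.
2. If you use haloperidol, rinse it away thoroughly the day after plating. Continue with step 3 regardless, because rinsed cells still sprout spontaneously.
3. **Prepare the dilution series and its vehicle control in 10 µM reserpine.** This step matters most. The cells' own dopamine activates D1 and drives outgrowth, so ordinary vehicle is no true zero. Reserpine depletes that dopamine and leaves D1 accessible.
4. Include 10 µM SKF81297 as the positive control, since it brings outgrowth back under reserpine within 48 hours.
5. Reserve wells for untreated parental and untreated D1 cells, to show the background and the share that reserpine eliminates.
6. Duplicate the series without reserpine. This is an inexpensive way to see whether the curve differs between the two media.
7. Image at 48 hours and subtract the mean length in reserpine plus vehicle from each reserpine-treated dose. Fit and report that curve.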